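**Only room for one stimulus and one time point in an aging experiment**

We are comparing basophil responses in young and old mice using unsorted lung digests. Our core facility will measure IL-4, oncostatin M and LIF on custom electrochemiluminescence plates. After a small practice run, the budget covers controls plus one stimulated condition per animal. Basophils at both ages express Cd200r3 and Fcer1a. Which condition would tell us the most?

**Best answer**

Spend those wells on MAR-1 (anti-FcεRIα), at 1 µg/mL for 3 hours. It can raise all three analytes even in naive, unprimed digests. Ba13 (anti-CD200R3) at that concentration will likely give only baseline readings regardless of the transcript, making both ages look unresponsive. A 24-hour harvest adds spontaneous release and misses the LIF rise. Keep isotype controls for each age. This pattern has not held in every lab, so use your practice run to compare both clones at both ages and verify that IL-4 exceeds isotype.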